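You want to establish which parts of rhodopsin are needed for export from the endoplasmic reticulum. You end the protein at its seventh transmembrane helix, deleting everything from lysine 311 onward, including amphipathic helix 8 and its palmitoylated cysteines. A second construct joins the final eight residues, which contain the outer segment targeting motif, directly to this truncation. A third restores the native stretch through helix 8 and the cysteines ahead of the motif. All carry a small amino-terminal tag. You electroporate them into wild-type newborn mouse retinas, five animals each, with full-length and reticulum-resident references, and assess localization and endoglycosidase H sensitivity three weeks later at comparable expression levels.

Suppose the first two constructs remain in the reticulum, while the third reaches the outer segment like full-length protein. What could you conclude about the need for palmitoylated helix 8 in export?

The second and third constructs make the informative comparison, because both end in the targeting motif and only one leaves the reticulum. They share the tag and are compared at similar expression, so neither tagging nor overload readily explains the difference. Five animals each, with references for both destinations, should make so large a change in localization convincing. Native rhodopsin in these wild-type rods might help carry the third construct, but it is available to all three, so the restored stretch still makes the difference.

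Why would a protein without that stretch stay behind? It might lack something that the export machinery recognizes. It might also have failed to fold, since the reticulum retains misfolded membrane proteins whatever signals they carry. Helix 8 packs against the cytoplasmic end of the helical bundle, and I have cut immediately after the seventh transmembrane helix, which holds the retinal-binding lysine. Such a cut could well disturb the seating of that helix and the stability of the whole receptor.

What normally seats the cytoplasmic end of a transmembrane helix? Lysines and arginines just outside the bilayer usually help, as the positive-inside rule describes, and my deletion starts precisely at lysine 311. The second and third constructs therefore differ in that flanking charge as well as in helix 8 and its lipids. I might be crediting a whole structural element with a rescue for which one residue would partly suffice. That is only a possibility, but none of my three constructs excludes it.

I would conclude that the native stretch permits export in wild-type rods, while leaving open whether palmitoylated helix 8 is needed. Next I would restore just the lysine, once with the targeting motif and once without, and compare localization and endoglycosidase H sensitivity with those of the two retained constructs. Export only when both are present would suggest that the flush cut had masked a functional motif. A neutral residue at the same position would show whether the charge matters, and I would repeat any rescue in rhodopsin knockout rods to learn how much of it depends on help from the native protein.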